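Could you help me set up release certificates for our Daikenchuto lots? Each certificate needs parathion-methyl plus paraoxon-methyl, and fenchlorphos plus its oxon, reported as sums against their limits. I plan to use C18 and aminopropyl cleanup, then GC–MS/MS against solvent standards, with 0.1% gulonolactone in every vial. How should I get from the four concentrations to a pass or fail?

Secure the oxon results before adding anything. In this method the parents quantify acceptably, but both oxons read about half their true level while precision and ion ratios look normal. A noncompliant lot could therefore pass on its sum.

Spike finished blank extract and solvent at the residue limit, with gulonolactone in both. Let them stand as your samples would, then inject alternately in triplicate. Subtract any unspiked extract signal and divide the extract response by the solvent response.

Below 70%, drop solvent calibration for that oxon. At 70–120%, with relative standard deviation at most 20%, keep it only if pre-extraction spikes meet the same criteria against fresh standards. Investigate anything else.

For a low oxon, try standards made in blank extract, or standard addition, with equal standing times throughout. Neither is a proven cure for this loss, so require independent pre-extraction spikes to meet those criteria across your reporting range.

Then add each verified oxon result to its solvent-calibrated parent, converting as the residue definition requires, and certify against that sum.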